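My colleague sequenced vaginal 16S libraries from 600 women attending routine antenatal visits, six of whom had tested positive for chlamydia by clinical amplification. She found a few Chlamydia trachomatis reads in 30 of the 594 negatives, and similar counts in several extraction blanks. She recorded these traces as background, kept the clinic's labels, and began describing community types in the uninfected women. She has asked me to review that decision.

Her decision is sound. Chlamydial reads in test-negative women call for confirmation on separate specimens when infection is common, because occasional sampling failures then leave an appreciable share of the negatives infected. In that setting, the diagnostic's better detection limit would be no reason to discard them.

Here prevalence is about 1%. The expected infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p, Se and Sp are prevalence, clinical sensitivity and specificity. With 95% sensitivity and near-perfect specificity, it comes to about 0.05%, or less than one woman among her 594. Even 90% sensitivity predicts fewer than one. Missed infections cannot account for 30, while the matching counts in her blanks show that the laboratory process produces this signal.

She should keep the labels and continue with the community typing, with no need for a round of confirmatory extractions. Her methods should report the blank counts and the filtering rule. The six clinic positives remain positive whatever their libraries show.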